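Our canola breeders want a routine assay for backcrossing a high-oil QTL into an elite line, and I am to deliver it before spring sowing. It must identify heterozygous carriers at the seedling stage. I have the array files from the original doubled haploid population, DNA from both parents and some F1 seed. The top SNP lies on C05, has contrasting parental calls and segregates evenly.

Most people would convert the top SNP straight into a C-specific assay. That assumes both parents own the C copy. If one has an A duplicate in its place, the array may have been reading the homoeologue. My new assay would then see nothing from that chromosome, and heterozygotes would look like the intact parent.

So copy presence comes first. I will view the unfiltered calls in chromosome order, watching for adjoining probes that drop out in one parent and the same half of its progeny. I will also sequence a fragment co-amplified from A and C in each parent. Losing the C peaks at the diagnostic bases would point to a missing segment.

If so, I will confirm it by long-read depth and find reads crossing the borders. Their 15-mers, minus those shared by both subgenomes, will locate the switches. I will verify both junctions by PCR and sequencing, build the assay on one, and validate it on our F1 plants. If neighbours call normally and both copies have normal depth, converting the SNP is reasonable.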